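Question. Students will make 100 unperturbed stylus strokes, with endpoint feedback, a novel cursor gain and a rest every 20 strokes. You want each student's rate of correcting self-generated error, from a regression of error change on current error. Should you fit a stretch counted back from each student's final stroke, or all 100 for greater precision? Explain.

Model answer. Fatigue is an obvious concern with late strokes, but the regular rests address it.

The real issue is that the full record combines different processes, and a signal belonging to one gets swamped by the other. In the same way, whole-cell assays miss a regulator that suppresses the signalling protein Rho at just the bottom membrane. Here the swamping comes from learning the gain. Its large, same-signed errors lower the fitted rate, making students look less responsive than they are.

Choose the final stretch, since early strokes mainly measure acquisition. Begin with the last ten, expand backward stroke by stroke, and select the window giving the narrowest 95% confidence interval for the robust mean error. Confirm that errors there are steady and close to zero. Then fit robustly, with an intercept, and report minus the slope, its interval and the strokes used.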